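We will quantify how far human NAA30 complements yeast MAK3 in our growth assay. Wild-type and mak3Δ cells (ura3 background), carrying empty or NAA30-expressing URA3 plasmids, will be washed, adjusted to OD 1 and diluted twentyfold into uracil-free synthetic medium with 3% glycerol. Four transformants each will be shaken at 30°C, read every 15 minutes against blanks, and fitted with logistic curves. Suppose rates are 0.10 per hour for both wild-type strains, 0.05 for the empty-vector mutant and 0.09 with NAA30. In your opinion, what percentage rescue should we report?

The obvious reading is 80% rescue, because NAA30 restores 0.04 of the 0.05 per hour lost in the mutant: (0.09 − 0.05)/(0.10 − 0.05). That would mislead if NAA30 improved growth regardless of MAK3, or if the strains differed in plasmid burden or uracil supply. However, both wild-type strains grow at the same rate, and every strain carries a URA3 plasmid under selection. Washing and dilution also leave too little glucose to mask the defect on glycerol. The calculation holds, so report 80% rescue of the growth-rate defect, with uncertainty estimated from the four transformants per strain. The complemented mutant grows at 90% of the wild-type rate.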